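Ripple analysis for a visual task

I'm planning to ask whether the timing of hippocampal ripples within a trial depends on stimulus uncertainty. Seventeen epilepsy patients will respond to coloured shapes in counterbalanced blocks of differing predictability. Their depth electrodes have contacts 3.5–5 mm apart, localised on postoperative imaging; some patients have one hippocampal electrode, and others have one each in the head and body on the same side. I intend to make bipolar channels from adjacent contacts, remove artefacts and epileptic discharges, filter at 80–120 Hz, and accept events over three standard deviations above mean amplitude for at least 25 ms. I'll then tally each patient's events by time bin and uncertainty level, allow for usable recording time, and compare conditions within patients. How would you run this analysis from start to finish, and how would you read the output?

Let's start with what we're counting. One ripple could appear on neighbouring bipolar channels, which share a contact, or on both head and body electrodes. That inflates a patient's total, but we compare each patient with themselves on the same channels. If duplicates add, say, 20%, they scale both conditions alike and leave the timing profile intact. To manufacture an effect, ripple spread would have to change substantially with both uncertainty and time in the trial. Many ripples are local, and we have no reason to expect that pattern.

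So we go ahead. We select hippocampal pairs from imaging, mask artefacts and discharges with a margin, filter, and detect using one threshold per channel across all conditions. We align event peaks to stimulus onset, divide each bin's count by usable channel-time, and obtain one time-by-uncertainty rate map per patient. We then test the within-patient contrasts across all seventeen, using cluster permutation over time. Merging near-simultaneous detections gives us an easy secondary check.

An uncertainty-by-time interaction, with the normalised profile changing shape, means that ripple timing depends on uncertainty. A uniform rise means more ripples with unchanged timing, and parallel overlapping curves give no evidence for either.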